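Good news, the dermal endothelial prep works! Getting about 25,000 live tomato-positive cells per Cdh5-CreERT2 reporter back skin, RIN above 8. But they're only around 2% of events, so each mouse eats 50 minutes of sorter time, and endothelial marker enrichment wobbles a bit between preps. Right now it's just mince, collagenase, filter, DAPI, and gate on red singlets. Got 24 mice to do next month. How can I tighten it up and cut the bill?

Concentrate the sample first. Your numbers imply about 1.25 million events in 50 minutes, or roughly 400 per second, and a 100 µm nozzle should comfortably handle 3,000 to 5,000. Resuspend each prep in about 300 µl and aim for at least 2,000 per second, which could bring you to 10 to 15 minutes per mouse. Check the total event rate, though. If it's already in the thousands because that 2% excludes debris, you need enrichment instead.

The wobble most likely comes from sorting on red alone. In back skin, Cdh5-CreERT2 also labels the perineurial cells that ensheath nerves, which express Cdh5 but lack CD31 and can be a sizable minority of red cells. It can label some blood-derived and other nonendothelial cells too, and macrophages can pick up tomato. Add Fc block, then CD31-APC and CD45-FITC at about 1:100 to 1:200 for 20 minutes on ice, and collect live, tomato-positive, CD31-positive, CD45-negative singlets. Lymphatics pass that gate too, so exclude podoplanin-positive cells if you only want blood vessels.

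Variable digestion is the other suspect, so standardize skin area, collagenase lot and timing, and note any dark anagen skin. Add DNase I at 0.1 mg/ml to the digest, then wash into PBS with 2% serum and 2 mM EDTA and filter just before sorting. If the CD31-positive share of red cells tracks your marker enrichment, contamination was the problem.

If sorting is still slow, enrich with CD31 magnetic beads, checking that your staining antibody still binds afterward. That adds about 40 minutes at the bench, but samples run in parallel. It also loses cells, so I'd only add it if needed. CD45 and EpCAM depletion leaves the endothelium untouched but enriches less and leaves perineurial cells in, so keep the CD31 gate.

Before the cohort, split one or two preps between the old and new methods and compare time, yield and Pecam1, Ptprc, Col1a1 and Krt14 by qPCR, adding Krt19 for perineurial carryover. Then run four batches of six, with groups balanced across days, to share setup charges. For RNA, sort straight into lysis buffer, allowing for dilution by sheath fluid.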